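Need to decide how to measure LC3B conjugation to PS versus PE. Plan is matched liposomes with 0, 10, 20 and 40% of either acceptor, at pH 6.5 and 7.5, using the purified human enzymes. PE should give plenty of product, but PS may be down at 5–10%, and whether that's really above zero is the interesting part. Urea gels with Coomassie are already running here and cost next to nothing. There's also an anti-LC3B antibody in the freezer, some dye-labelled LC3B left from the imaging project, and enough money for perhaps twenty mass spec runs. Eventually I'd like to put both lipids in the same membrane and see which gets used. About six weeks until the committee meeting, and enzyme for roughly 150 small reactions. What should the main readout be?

Use the urea gels as your main readout, but pellet the liposomes first. ATG7 makes soluble AMPylated LC3B, which can run with LC3B-II and could pass for your whole PS signal. Use in-gel fluorescence of the labelled LC3B if it passes a quick check, and save mass spec for confirming PS conjugation and for the mixed membranes. Coomassie is fine for PE, but a 5% band is close to its practical limit. I'd skip the antibody, because it may recognise the free and lipidated forms unequally.

1. Spend about 15 reactions validating the readout. Check that the labelled LC3B has its C-terminal glycine exposed and lipidates like unlabelled protein, and scan before staining. Dilute a PE pellet into unreacted LC3B to give 1, 2, 5 and 10% product, which establishes your detection limit. If the dye interferes, use unlabelled protein with SYPRO Ruby or colloidal Coomassie.

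2. Use about 15 more for a time course, then fix one incubation time. Bear in mind that a plateaued PE reaction will understate the preference for PE.

3. Run the main grid in three independent repeats. Sharing the 0% liposomes gives 14 conditions, or 42 reactions. Spin at 180,000 × g for 30 minutes, checking with a fluorescent lipid that each composition sediments. Load equal proportions of pellet and supernatant, and divide the fast pellet band by all LC3B in both. Add no-ATP and no-ATG3 controls at 40% PS for each pH. Omitting ATG3 retains AMPylation, which omitting ATP or deleting the glycine would hide. Compare PS against these and the 0% pellets on the same gel.

4. Put about eight mass spec runs into 40% PS, 40% PE and negative controls, starting by week two so that there's time to sort out the method. Intact LC3B-PS is 44 Da heavier than LC3B-PE with matching acyl chains. This matters because a little PE contaminating your PS could produce exactly the faint band you're hoping for. Use synthetic lipids and unlabelled protein.

5. Keep the remaining runs for mixed membranes, where the gel can't reliably tell the two products apart. Calibrate with known mixtures of the single-lipid products, since they may ionise and be recovered differently.

That leaves around half your enzyme for mass spec samples and repeats. PS also adds negative charge, so consider balancing it with PG in the PE liposomes.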